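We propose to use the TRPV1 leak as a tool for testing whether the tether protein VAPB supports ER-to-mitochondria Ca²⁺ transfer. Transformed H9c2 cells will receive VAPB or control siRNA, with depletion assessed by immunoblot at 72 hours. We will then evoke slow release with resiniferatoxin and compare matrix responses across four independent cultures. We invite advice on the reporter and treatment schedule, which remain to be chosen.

This aim seeks a reduction in a signal that is small to begin with. If the control response already lies at the limit of detection, no treatment can visibly diminish it, and an important component will appear dispensable.

Here the control response comes from a leak that SERCA partly cancels, probably leaving matrix Ca²⁺ just above rest. The customary reporter for comparing groups, 4mtD3cpv, does not resolve it, despite responding to ATP. Two flat traces could wrongly rule out VAPB.

The proposal should specify the more sensitive mito-R-GECO1, introduced 48 hours before imaging, and allow for resiniferatoxin at up to 10 µM. It should also exclude agonist pretreatment. By 30 minutes the drug lowers matrix Ca²⁺ and reduces the very contacts under study. Record a baseline and the first several minutes of exposure at 5-second intervals, in Ca²⁺-free buffer containing 1 mM EGTA. First establish that control-siRNA cells brighten relative to vehicle and that matrix pH does not account for it. Then compare (F − F₀)/F₀ between groups, using an ER sensor to check that both release similar amounts.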